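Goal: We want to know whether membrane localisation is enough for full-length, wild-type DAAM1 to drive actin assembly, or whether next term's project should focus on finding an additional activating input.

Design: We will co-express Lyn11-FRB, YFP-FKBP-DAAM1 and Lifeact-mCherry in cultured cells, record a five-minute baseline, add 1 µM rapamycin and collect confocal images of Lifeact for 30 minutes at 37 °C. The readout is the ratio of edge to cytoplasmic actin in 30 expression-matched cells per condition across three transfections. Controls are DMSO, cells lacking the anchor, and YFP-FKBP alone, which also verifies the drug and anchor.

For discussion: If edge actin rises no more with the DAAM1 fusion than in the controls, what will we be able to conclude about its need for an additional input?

Full-length DAAM1 is held inactive by contact between its N-terminal region and its C-terminal DAD, so a flat result is what we would expect if it needs another input. The difficulty is that other failures would look the same.

Our controls deal with several of them. DMSO and the cells lacking the anchor account for handling and for rapamycin's own effects, while YFP-FKBP can show that the drug and anchor work. Expression matching makes unequal dose an unlikely explanation, and thirty minutes should be ample for an active formin to build filaments.

However, rapamycin recruitment is most dependable with small, freely diffusing cargo, which is just what YFP-FKBP is. Our fusion should form a dimer of over 300 kDa. Size alone should only slow its arrival, but DAAM1 can also associate with actin fibres and membranes, and its folding could obstruct the FKBP. It might stay where it is, or already be at the edge before we add the drug. Because we plan to record only Lifeact, we would never know whether we had changed its localisation, and movement of YFP-FKBP cannot answer that for it.

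Arrival would not guarantee a visible response either. An edge ratio suits broad changes such as ruffling, whereas a formin may make sparse filaments or thin filopodia that barely shift the average. The tag and tether could also leave the protein poorly placed to work. None of our controls shows that this assay can detect active DAAM1.

As designed, then, we could say only that rapamycin produced no detectable rise in edge actin, and we can be fairly sure that is too little to choose next term's project on. We should run the experiment with two additions. We should image YFP alongside Lifeact to measure recruitment of the fusion in each scored cell, and include a matching construct with autoinhibition disabled, for example by a DAD mutation. If both reach the membrane and only the activated version raises edge actin, we will have good grounds to look for an additional input in these cells.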